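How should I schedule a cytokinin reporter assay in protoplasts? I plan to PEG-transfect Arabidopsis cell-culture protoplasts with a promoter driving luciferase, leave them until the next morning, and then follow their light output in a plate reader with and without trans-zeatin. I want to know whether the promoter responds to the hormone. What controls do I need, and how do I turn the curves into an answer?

A brighter reporter is not necessarily a more responsive one. In these protoplasts, an overnight rest increases the light from a cytokinin-responsive luciferase reporter but removes most of its response relative to background. Your schedule could make a responsive promoter look unresponsive, so measure on the day you transfect.

1. Transfect in the morning at about 25°C, with at least two independent transfections per condition. Include a positive control co-expressing a type-B response regulator, since the reporter alone responds weakly even when well timed. Equalize total DNA with empty vector, because extra plasmid lowers output.
2. Finish the washes and rest the cells for 6 hours. This is the change that matters most. You will get less light but clearer induction.
3. Divide the cells to give at least four mock and four treatment wells per condition, and add D-luciferin to 200 µM.
4. Read every 5 minutes for an hour, and confirm that paired wells agree.
5. Add trans-zeatin to 1 µM, or mock, and resume reading immediately for up to 10 hours.
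6. Take the area under each curve (AUC) after treatment. Report fold induction, AUC(treated)/AUC(mock), and hormone-specific activity, AUC(treated) − AUC(mock).

Should induction still be missing, measure a native type-A transcript such as ARR5 by qPCR shortly after treatment. That distinguishes a reporter problem from unresponsive cells, although it won't explain why the reporter failed.

The overnight loss is known for ARR5p::LUCm3 in PEG-transfected protoplasts from one dark-grown culture. With another promoter or culture, check before trusting either an overnight rest or a negative result. Split one batch between 6-hour, 8-hour and overnight rests, read with identical settings, and compare both AUC measures against replicate noise.

For your first run, add luciferin at 6 hours and hormone an hour later.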